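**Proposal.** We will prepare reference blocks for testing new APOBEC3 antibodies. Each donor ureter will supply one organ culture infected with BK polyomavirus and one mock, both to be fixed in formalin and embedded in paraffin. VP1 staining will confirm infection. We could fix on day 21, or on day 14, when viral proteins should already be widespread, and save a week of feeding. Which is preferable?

**Review.** The shorter schedule uses the arrival of one event to decide when to look for another. If the second lags, a sample that is still on its way looks exactly like one that will never respond. Certain nematode mutants seem insensitive to bitter quinine at a testing time that suits their relatives, yet avoid it well after a longer wait off food.

Your quick event is viral protein expression, and your slow one is the tissue's reaction. Blocks fixed between the two would pass the infection check while holding almost no detectable target, and you would reject good antibodies.

Choose day 21. In intact urothelium, detectable APOBEC3 accompanies the late stage of cell damage, and day 14 tissue can be full of large T antigen and VP1 yet nearly blank for it. Accept blocks that show nuclear inclusions and VP1-positive cells leaving an otherwise intact surface. Cut several levels, because the signal is focal, and confirm it with an established antibody. Then judge each new antibody against the mock on the virus-negative neighbours of the extruding cells, where most of the staining lies.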